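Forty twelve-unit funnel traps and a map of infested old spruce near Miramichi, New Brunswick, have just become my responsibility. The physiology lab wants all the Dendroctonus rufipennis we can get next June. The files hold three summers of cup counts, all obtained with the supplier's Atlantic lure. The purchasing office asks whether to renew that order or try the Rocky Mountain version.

Those old counts cannot reveal what another bait would catch, and both products share an assumption: frontalin is essential. One pairs it with seudenol and the other with MCOL. What do our beetles actually make? Eastern profiles support MCOL together with seudenol, so my leading candidate is that pair plus spruce terpenes, with frontalin left out. Something like four to ten times the Atlantic yield is plausible, which dwarfs anything I could gain by borrowing a few traps.

The evidence is slim, and it does not prove that frontalin repels. Pairing the other two compounds might explain the benefit. My four treatments will therefore be the candidate, the candidate plus frontalin, and both commercial lures, all with matching terpenes. That fills ten randomized blocks, with at least 15 m between traps.

I will total each trap by species and sex, watching for larch beetles and counting predators. A spilled cup removes that date throughout its block. Then I will fit count ~ lure + (1 | block) as Poisson, examine dispersion, test lure by likelihood ratio, and choose using Tukey-adjusted contrasts.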